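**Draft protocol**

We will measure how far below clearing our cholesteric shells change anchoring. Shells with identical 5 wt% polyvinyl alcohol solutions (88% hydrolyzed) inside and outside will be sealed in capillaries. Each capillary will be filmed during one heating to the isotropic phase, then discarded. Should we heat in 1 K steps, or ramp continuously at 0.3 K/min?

**Comments**

Evaporation won't matter, because the capillaries are sealed.

Crossing a phase boundary can undermine a stabilizer, possibly because returning order expels it. With this grade, cleared shells burst within seconds of becoming cholesteric again, so round trips need at least 98% hydrolysis. Your shells may well burst too, but only after both temperatures are on film. A highly hydrolyzed grade would also suppress the very change you're measuring.

Keep your grade and use the ramp, since 1 K steps would barely resolve the expected gap of about 1.5 K.

1. Start filming several kelvin below clearing.
2. Heat at 0.3 K/min.
3. Record the anchoring onset, Tt, and clearing onset, Tc.
4. Report (Tt − Tc)/Tc, using kelvin.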